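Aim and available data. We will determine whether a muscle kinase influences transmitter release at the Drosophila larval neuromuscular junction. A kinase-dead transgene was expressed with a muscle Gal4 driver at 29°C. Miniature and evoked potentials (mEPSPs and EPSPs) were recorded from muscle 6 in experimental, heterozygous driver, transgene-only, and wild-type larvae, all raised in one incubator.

The customary analysis would require experimental larvae to differ from both parental controls. We will not apply that rule. A warm-reared driver can have smaller quanta and up to roughly half again as much release, so losing that compensation could leave quantal content indistinguishable from driverless controls.

Quantal content will be mean EPSP divided by mean mEPSP for each junction. Because evidence for the driver effect is limited, we will first measure it against wild type. Our primary test will compare experimental with driver larvae. Comparing transgene-only with wild-type larvae will assess leak and insertion effects.

We will report quantal size and content as ratios to the driver, m and q. If m falls, q ≈ 1/m will indicate full compensation, values between 1 and 1/m partial compensation, and q ≤ 1 no additional compensation. Unchanged m with reduced q will suggest lost compensation or lower baseline release.

Since heat restricts compensation, any defect will be retested at 25°C with expression verified. A homeostatic claim will also require successful compensation of a comparable receptor impairment, plus checks of input resistance and bouton number.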